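When does a measurement deserve its label? An ordinary antibody assay for the blood protein ANGPTL3 counts active three-chain assemblies together with apparently inactive single chains. Since single chains seem to dominate serum, the reading exaggerates how much active protein circulates.

Likewise, arginine-rich calf histone powder is traditionally weighed out as histone H3, although it can consist mostly of other histones. The balance counts them all, so the H3 dose is overstated. Both totals are assigned to a minor contributor.

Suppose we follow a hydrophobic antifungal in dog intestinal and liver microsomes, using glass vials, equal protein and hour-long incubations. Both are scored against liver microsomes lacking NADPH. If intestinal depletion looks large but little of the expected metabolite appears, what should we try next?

Disappearance is another total, and metabolism may be as small a part of it as H3 is of the powder. If intestinal material loses more drug by other routes, the liver control leaves that excess counted as turnover. Test this suspicion before hunting for new pathways.

With tamoxifen, non-metabolic loss can differ between preparations by tens of percentage points, even in glass at equal protein, for unknown reasons. A borrowed control can generate the entire result, so withhold even a provisional estimate.

1. Incubate both preparations with and without NADPH, beside a microsome-free blank.
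2. Measure parent at zero and every later sampling, extracting identically.
3. Calculate each preparation's depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent.
4. If background or scatter rivals depletion, rely on metabolites measured against authentic standards. Report their sum as a lower bound, and any large shortfall as unexplained loss.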